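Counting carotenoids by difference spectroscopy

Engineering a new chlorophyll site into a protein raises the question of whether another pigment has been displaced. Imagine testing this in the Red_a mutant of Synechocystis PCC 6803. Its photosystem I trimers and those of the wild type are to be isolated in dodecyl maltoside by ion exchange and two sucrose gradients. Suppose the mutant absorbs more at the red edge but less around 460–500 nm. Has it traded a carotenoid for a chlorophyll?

These spectra cannot establish a trade. Such preparations can retain unequal amounts of loosely bound carotenoid, and a surplus in the wild type creates a 350–520 nm trough although the mutant keeps all its structural carotenoids. Extracting the pigments does not help, because solvent releases both pools.

The remedy is a further gentle gradient for both samples, which largely removes the loose-carotenoid signal while leaving the red difference almost unaltered. Record and retain starting spectra. Halve the concentration of each stock with 30 mM Tricine-NaOH pH 8, 75 mM NaCl, 0.05% dodecyl maltoside. Centrifuge through 10–30% sucrose in this buffer at 242,832 × g for 12 hours, then measure the trimer bands under the starting conditions. Set the 550–750 nm areas to 95 for wild type and 96 for mutant, matching their chlorophylls per monomer, and overlay the differences from the two stages.

Expect the trough largely to vanish and the red gain to remain. On that result, assign the trough to loose pigment and report the red gain without claiming a displaced carotenoid.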